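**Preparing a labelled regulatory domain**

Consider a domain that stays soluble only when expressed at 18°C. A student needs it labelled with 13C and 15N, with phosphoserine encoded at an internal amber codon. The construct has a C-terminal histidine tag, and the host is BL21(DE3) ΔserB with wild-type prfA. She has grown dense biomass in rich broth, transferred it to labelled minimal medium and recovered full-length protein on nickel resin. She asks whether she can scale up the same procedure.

A hasty rejection of this procedure would waste money on complete labelled medium and trade soluble protein for aggregates. Dense labelling cultures are a serious concern in hosts lacking release factor 1. In those cells, near-cognate tRNAs insert ordinary residues at the amber codon, and a generous yield can conceal mostly unphosphorylated product. Such hosts call for dilute growth in complete medium and warm expression.

This student's strain has intact prfA, the gene for release factor 1. When phosphoserine insertion fails, translation usually stops. The resulting fragments lack the C-terminal tag and wash through the nickel column.

She should therefore scale up as planned. She grows the biomass in rich broth, pellets it, resuspends it at the same density in the same labelled medium and induces at 18°C. Keeping the ratio of liquid to flask volume similar helps preserve aeration.

As with any phosphoprotein, she checks the product by Phos-tag electrophoresis and mass spectrometry. The required volume is her target mass divided by the phosphoprotein recovered per litre after all purification steps.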